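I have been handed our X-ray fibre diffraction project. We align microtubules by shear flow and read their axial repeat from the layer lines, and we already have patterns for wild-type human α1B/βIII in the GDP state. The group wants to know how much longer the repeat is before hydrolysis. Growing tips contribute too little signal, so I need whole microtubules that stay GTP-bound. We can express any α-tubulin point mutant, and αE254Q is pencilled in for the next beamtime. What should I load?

I should load microtubules copolymerized from about 20% αE254Q and 80% αE254N. Glutamine is the gentlest replacement, but repeating it throughout a lattice probably amplifies its effects. Alone, Q assembles too quickly, curves and gives roughly half the mixture's 1.7 Å expansion per dimer. Diffraction would inherit that shortfall because it belongs to the sample.

Before beamtime, I will titrate 5–30% Q under the microscope, select the fraction that grows at wild-type speed, and check nucleation and protofilament number independently. I will label the resulting spacing as a mimic's estimate.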